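# Coupling a thioglycoside to an acceptor that carries a thioester

## What goes wrong if I premix the partners?

A thioester on a remote linker looks harmless, so it is tempting to mix donor and acceptor and then add promoter. When coupling an N-carbamate-protected disaccharide thioglycoside to the 6-hydroxyl of an N-acetylglucosamine acceptor carrying such a linker, expect little product this way, with either NIS/TfOH or p-toluenesulfenyl chloride (p-TolSCl)/AgOTf. This expectation rests on bench experience. Activating the donor first with p-TolSCl/AgOTf, then adding the acceptor, gives about 70%.

The promoter may attack the thioester, but this has not been shown. Another group, such as the acetamide or linker amide, could be interfering instead. In that case, installing the sulfur after glycosylation might not help.

## How should I run the coupling?

Preactivate the donor. These conditions are workable for 0.2 mmol:

1. Stir the donor in dry dichloromethane (2 mL) with freshly activated 4 Å sieves (100 mg) for 30 minutes at room temperature, then cool to −78 °C.
2. Add AgOTf (0.6 mmol) in 1:1 ether/dichloromethane (0.5 mL) without touching the flask wall. Stir for five minutes.
3. Add p-TolSCl (0.2 mmol, one equivalent) by microsyringe. The mixture's yellow color should fade within seconds.
4. Wait until TLC shows that the donor is consumed, usually within ten minutes.
5. Only then add the acceptor (0.18 mmol) in dichloromethane (0.5 mL), slowly down the wall.
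6. Warm to −20 °C over an hour. When the acceptor is gone, quench with diisopropylethylamine (100 µL) and filter through Celite.

## Does this apply to other substrates?

Preactivation also works for extending the chain to pentasaccharides with the same linker. Whether premixing fails with other thioester-bearing acceptors, or with this acceptor lacking its thioester, is not established, nor is whether preactivation works with NIS/TfOH. Premixing remains right for a pair already known to couple well that way.

The activated donor must survive until the acceptor arrives. If yours does not, an untested option to try first is a donor that needs no thiophilic promoter, such as an imidate.

## How do I decide for my own acceptor?

Expose a few milligrams of acceptor alone to promoter under your planned conditions, quench, and examine by TLC and mass spectrometry. If the thioester reacts, preactivate. If another group reacts, preactivate, but do not expect removing the sulfur to help. If the acceptor survives, compare small premixed and preactivated couplings and scale up the better one. If you cannot check, preactivate.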